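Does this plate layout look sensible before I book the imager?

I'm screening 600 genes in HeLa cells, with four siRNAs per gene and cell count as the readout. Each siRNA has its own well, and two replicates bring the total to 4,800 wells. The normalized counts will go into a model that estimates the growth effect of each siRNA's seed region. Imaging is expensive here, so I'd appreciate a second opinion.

Your seed model needs each count tied to one sequence, and that settles it. Keep the separate wells.

A layout like yours can be needlessly expensive when the only output is a ranked gene list. In that case, combining a gene's four siRNAs can deliver scores as reproducible as their average at a quarter of the wells per replicate. I would then suggest two runs of pools, with anything left over going to further sequences. Labs disagree about how well that holds, so anyone adopting it should compare both formats against an unrelated library on some of their genes.

For you, the differences between sequences are the very thing being measured. Mixing would put four seeds behind a single count and could dilute the effects you want to estimate.

Go ahead with the 4,800 wells. Use the same concentration for every siRNA, normalize within plates, and confirm that the replicates agree. Then average the two scores for each siRNA and pass them to the model with their seed annotations.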